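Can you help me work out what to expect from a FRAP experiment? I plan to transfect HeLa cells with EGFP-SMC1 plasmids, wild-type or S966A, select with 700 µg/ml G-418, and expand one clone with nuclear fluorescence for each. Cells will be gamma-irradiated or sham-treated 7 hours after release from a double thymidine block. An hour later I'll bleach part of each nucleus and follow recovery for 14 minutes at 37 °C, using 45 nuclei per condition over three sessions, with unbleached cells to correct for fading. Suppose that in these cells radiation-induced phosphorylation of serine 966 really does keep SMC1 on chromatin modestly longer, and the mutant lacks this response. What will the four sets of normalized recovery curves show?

The irradiated wild-type curve should recover modestly more slowly than its sham control and sit somewhat lower at 14 minutes, while the two S966A curves should roughly overlap.

All four will rise quickly at first as free EGFP-SMC1 diffuses in, then more slowly as bound molecules exchange. Recovery will probably remain incomplete, because these late S or G2 cells contain cohesin that stays bound for hours. Longer residence will therefore show mainly in the later part of the curve, and in the averages more clearly than in individual nuclei.

The two clones could express different amounts of tagged protein, and any excess that fails to enter cohesin would enlarge the fast fraction. That could offset the two sham curves, but each clone has essentially the same expression with or without irradiation an hour earlier. Hiding the response would take enough excess to swamp the bound pool, which is unlikely at ordinary stable expression. Compare each line with its own sham, and expect a small radiation-induced shift in the wild type alone.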